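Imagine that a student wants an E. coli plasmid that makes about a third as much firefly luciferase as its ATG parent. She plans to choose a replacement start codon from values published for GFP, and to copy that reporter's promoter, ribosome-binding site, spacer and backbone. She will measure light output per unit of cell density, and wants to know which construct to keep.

Question 1. Does copying those parts ensure that the published values apply?

No. Between plasmid-borne GFP and lacZ in DH5α, canonical start strengths relative to ATG can differ about twofold with the same parts. CAA changes more strikingly, from undetectable in GFP to stronger than GTG in lacZ. Luciferase needs its own measurements.

Question 2. How should she find out whether the values are usable?

She should scan roughly ten codons on each flank of the start for in-frame ATG, GTG or TTG. Next she should place ATG, TTG, GTG, CAA and TAA at the luciferase start and read three sequence-verified clones of each at a matched growth phase. Considerable light from CAA or TAA raises the suspicion of a second start. Adequate agreement lets her shortlist from the published values and confirm her selection.

Question 3. What if the readings disagree, or no candidate gives a third?

She should randomize all three bases of the start, giving 64 possible codons, and screen by luminescence. She should then sequence and keep a clone that reproducibly gives a third of the parent's light, however unusual its codon.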